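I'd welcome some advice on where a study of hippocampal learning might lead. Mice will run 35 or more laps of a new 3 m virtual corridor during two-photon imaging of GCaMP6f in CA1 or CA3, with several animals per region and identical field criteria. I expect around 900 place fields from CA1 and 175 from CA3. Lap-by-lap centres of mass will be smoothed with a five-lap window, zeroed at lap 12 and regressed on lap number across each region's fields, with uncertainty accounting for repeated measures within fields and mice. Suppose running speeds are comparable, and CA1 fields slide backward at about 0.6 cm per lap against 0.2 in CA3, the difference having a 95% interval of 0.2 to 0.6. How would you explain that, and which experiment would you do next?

Let's start with whether 175 fields against 900 could create the gap. Fewer fields make the CA3 slope noisier without pulling it towards zero, and our interval, which accounts for fields and mice, already includes that noise.

Now we ask what else our materials do. GCaMP6f's decay smears fields forward, but zeroing at lap 12 removes a constant offset. Any water reward can sate and slow the mice, shrinking that smear, yet our gap amounts to about 14 cm over 35 laps. With a lag of roughly 0.3 seconds, we would need one group to slow by over 40 cm/s more than the other, which comparable speeds exclude. The indicator also buffers calcium, and window surgery disturbs tissue, but neither is likely to produce a threefold difference between healthy preparations.

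So we can read this as faster backward shifting in CA1. The likeliest explanation is asymmetric plasticity that strengthens inputs active just before the field, plausibly behavioural timescale plasticity triggered more often in CA1. Next, we would delete NMDA receptors sparsely in adult CA1 cells, leaving CA3 intact, and compare their remaining fields with those of neighbours in a new corridor, matching for activity. Drift falling towards 0.2 cm per lap would support local plasticity, while unchanged drift would point to shifting inputs, perhaps entorhinal.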